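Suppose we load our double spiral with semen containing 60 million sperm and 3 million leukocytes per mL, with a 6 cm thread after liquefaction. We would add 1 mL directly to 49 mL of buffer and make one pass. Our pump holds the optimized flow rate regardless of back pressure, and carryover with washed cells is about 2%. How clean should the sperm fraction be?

A thick sample might be expected to slow the flow, but your pump rules that out.

The less obvious assumption is that adding buffer makes a complex fluid equivalent to buffer. Undissolved material can remain, gather locally under flow and push particles out of their normal lanes, however watery the mixture seems.

In semen this viscous, gel probably does so along the inner wall. Leukocyte-sized beads move to the sperm outlet while sperm focusing is unchanged. If your leukocytes follow the beads, expect good sperm recovery accompanied by roughly 2.5 million of them, instead of 60,000.

Treat the first one or two passes as conditioning, with purification coming afterwards. Keep your flow rate and plan on four passes, recirculating the outer output and discarding the inner. That should leave about 3 mL, with over four fifths of the sperm and bead carryover of a couple of percent or less. Verify this on your chip by counting sperm, leukocytes and added fluorescent 10-µm beads after each pass, and by imaging the beads' return to the inner wall.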